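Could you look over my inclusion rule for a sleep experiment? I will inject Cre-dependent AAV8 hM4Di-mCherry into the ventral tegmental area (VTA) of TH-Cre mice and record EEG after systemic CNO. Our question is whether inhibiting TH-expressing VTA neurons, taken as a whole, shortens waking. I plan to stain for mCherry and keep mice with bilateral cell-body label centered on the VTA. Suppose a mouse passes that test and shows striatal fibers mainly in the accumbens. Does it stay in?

Yes, it stays. Fusion staining can cover less striatum than unfused mCherry, which becomes a problem when someone takes faint regions to be spared and credits one pathway. Your claim concerns the VTA population regardless of its outputs, so you need to know where the receptor-bearing cell bodies are. Staining the fusion is the right way to find out, and you need no additional projection map. Stain a midbrain series, align it with the atlas, and include every mouse that meets your bilateral VTA rule.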